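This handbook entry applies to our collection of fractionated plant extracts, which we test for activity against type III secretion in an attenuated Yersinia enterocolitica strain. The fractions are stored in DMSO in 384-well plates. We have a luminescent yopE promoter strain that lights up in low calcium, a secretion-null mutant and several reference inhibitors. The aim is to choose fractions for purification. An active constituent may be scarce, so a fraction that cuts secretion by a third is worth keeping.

Assay exported protein for every fraction. Luminescence responds to a secretion block through feedback, which seems to need roughly 70% inhibition or more. A weak fraction can therefore glow like the vehicle control, and relaxing the cutoff is unlikely to retrieve it.

1. Titrate the reference inhibitors, including a partial one, and plot each readout against secretion on gels. The feedback threshold rests on few compounds, so check it in this strain. A good Z′ against the null establishes only that a total block is visible.

2. Pregrow a YopM–β-lactamase strain in low calcium at 26 °C. Dispense 25 µl per well, add fractions, and incubate for two hours at 37 °C. Use about 50 µM for pure compounds, and choose a nontoxic dose for mixtures.

3. Centrifuge, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm after 30 minutes. This signal needs no feedback. Subtract extract blanks, because pigments can absorb here.

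4. Calculate inhibition as 1 − (A_fraction − A_null)/(A_vehicle − A_null), allowing for cell density. Set the cutoff from replicate noise, aiming to resolve about 30%. Keep reproducible fractions whatever their luminescence.

5. Rule out toxicity and β-lactamase inhibition, since both mimic a hit. Confirm on gels of native effectors and translocators, which may respond differently.

6. Retest fractions that dim the reporter at 37 °C in high calcium, where feedback is off. Include an lcrF deletion to show that the signal can fall further. Dimming confined to low calcium suggests feedback. Dimming in both media suggests an expression effect, so check unrelated genes and virulence plasmid copy number.

7. Measure translocation into host cells while watching for toxicity. Constituents that act only at this stage escape both broth assays and require a cell-based primary screen.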